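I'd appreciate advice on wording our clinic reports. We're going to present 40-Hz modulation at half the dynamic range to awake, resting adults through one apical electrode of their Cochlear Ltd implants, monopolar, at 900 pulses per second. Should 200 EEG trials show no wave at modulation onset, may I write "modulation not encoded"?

Most adults tested this way have neural activity locked to the modulation, yet usually no detectable onset wave, so that wording would underrate them. Alongside the onset wave, test the same trials' complex 40-Hz Fourier coefficients with Hotelling's T² at 0.05.

Implant artifact can also pass, so record every patient at 34, 37, 40 and 43 Hz at full depth. Divide the slope of unwrapped phase lag, in degrees per hertz, by 360. Neural delay is 0.030–0.050 seconds, and artifact's is near zero.

Write "encoded" for either neural response. Otherwise write "inconclusive" and test behaviorally.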